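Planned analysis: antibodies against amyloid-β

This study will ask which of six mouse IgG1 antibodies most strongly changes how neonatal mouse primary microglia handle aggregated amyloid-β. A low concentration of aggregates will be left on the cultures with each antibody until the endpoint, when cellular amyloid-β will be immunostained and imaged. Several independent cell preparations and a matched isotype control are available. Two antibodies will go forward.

The cargo visible in a cell is what entered minus what was lost, so greater activity can produce a weaker stain. This happens with low-dose insoluble tau in neonatal mouse primary microglia. Active mouse IgG1 antibodies leave roughly one-third to two-thirds of control staining, and preventing Fcγ receptor engagement can leave about double the control level. Selecting bright wells there can favour a disabled antibody over its active parent.

Why do the cells dim? The receptors probably accelerate lysosomal breakdown, although altered entry or sticking of tau remains possible. Our selection does not depend on settling this, because it needs only the direction in which receptor engagement moves the signal. As the pattern is known for tau, we will determine that direction for amyloid-β as follows.

1. Aggregates will be premixed with each candidate or the isotype control. We will borrow the tau assay's conditions of 10 µg/ml antibody in serum-free medium for 30–45 minutes at 37°C, keeping our planned amyloid-β concentration.
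2. Complexes will be added to blocked and unblocked cells. Blocked cells will receive about 3 µg/ml anti-CD16/CD32 1.5 hours earlier and again with the complexes.
3. At the endpoint, cells will be washed, fixed, permeabilised and stained with a non-mouse antibody against an epitope distant from those of the candidates. We will quantify spot area per viable cell.
4. The blockade comparison will be read before any ranking.
5. Each candidate's unblocked signal will be divided by the isotype signal from the same preparation, giving a ratio R.

If blockade dims the cells, brightness will be accepted as a readout of receptor-dependent activity, and the two highest ratios will advance. If blockade brightens them, we will report 1 − R as net lowering of cellular amyloid-β staining and advance the two antibodies with the largest values.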